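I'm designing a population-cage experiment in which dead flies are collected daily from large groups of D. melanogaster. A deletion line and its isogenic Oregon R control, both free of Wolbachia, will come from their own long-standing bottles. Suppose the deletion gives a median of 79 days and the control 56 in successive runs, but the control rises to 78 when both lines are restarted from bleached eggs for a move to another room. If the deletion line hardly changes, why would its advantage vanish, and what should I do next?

That pattern points to a control that was dying early from an infection. Separately maintained stocks can carry different microbes despite matching genotypes, and affected Oregon R flies can lose roughly 20–40% of their lifespan. Each cage filled from that stock inherits the problem, so the false advantage repeats. Backcrossing and excluding Wolbachia do not prevent it.

The cause of this kind of loss is something that embryo bleaching removes. Its identity is less certain. Nora virus is the likely agent, but it may merely accompany harmful gut bacteria or another pathogen. Nora-positive stocks recover after bleaching either way, so recovery cannot tell you which was responsible.

Here is how I would proceed.

1. Keep the original bottles, handling them apart from the restarted lines.
2. Sample both genotypes, original and restarted, after more than three weeks under cage conditions. Flies taken straight from routine stocks often have low titres.
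3. Run Nora RT-qPCR on pooled flies. Use 5 ng total RNA per 10 μl reaction, and include a positive control and a host reference gene.
4. If a restarted line is positive, clean both genotypes again. Immerse embryos for 3 minutes in 3% bleach, wash twice for 1 minute in distilled water, and let the food supply new microbes. Budget some weeks for this.
5. Keep used food and soiled cages from untested flies away from clean lines. Test descendants and aged flies in every run, since negative stocks can turn positive.
6. Set up bleached and unbleached cages of both genotypes together in one room. This is the decisive comparison, because it separates the cleaning from the move.

Naming Nora as the cause would require comparing cleaned flies with and without the virus added back, but you can judge the deletion without that. If a gap remains between cleaned lines, test an independent allele. If they again live equally long, do not credit the deletion with slowing aging.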